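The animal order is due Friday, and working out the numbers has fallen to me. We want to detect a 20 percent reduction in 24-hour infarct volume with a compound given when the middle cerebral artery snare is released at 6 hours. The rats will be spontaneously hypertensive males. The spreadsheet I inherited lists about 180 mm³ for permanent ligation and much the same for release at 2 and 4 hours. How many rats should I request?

Everything depends on the control mean, and 180 is probably too low. Those early releases show that reopening no longer saves tissue. Reopening later can do damage of its own, leaving a larger infarct than an artery that stays shut.

1. I will assume 1.5 × 180 = 270 mm³ for untreated 6-hour release. A 20 percent reduction is then 54 mm³.

2. I need permanent, 6-hour vehicle and 6-hour compound groups, with efficacy judged against vehicle. A successful compound would give about 216 mm³, which would look harmful beside permanent ligation.

3. For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 rats. A reasonable starting SD is 40 to 45 mm³. Taking 45 and rounding up gives 13 per group, or 39 before exclusions, shams and pilot animals. Using 180 as the mean would have given a difference of 36 and doubled the order.

4. The multiplier comes from limited evidence, and other laboratories have mixed results. I will pilot late release against permanent ligation and update both mean and SD before committing to the full order.

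5. The protocol must require visible reflow, matched anesthesia and feeding, and collection 24 hours after occlusion begins. We will check glucose before release, because it climbs when fasted rats eat between operations.

6. Volume will be the sum of (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. I expect the excess to survive that correction. Swelling gets its own column as the contralateral to ipsilateral ratio, with values below 1 indicating edema.

7. If the pilot overshoots, I will examine swelling and shams before suspecting the surgery. If it does not, I will confirm that the vessels opened and then recalculate.

These numbers cover the 24-hour endpoint only and say nothing about long-term tissue loss.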